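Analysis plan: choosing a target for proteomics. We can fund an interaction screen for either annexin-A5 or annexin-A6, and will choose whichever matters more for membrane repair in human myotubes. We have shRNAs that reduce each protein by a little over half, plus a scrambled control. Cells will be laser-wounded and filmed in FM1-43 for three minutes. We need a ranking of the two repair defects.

We will rank targets by cell loss, because partial depletion can leave about half the traces unclassifiable and distort a dye-based ranking. Transduction will follow the start of differentiation by eight hours, since earlier depletion may block fusion. We will map myotubes on gridded glass, wound them, and revisit them after one hour. Each target's score is missing wounded cells divided by all wounded cells, compared with scrambled controls. Experience across laboratories is mixed, so before committing funds we must verify that clearly unrepaired cells tend to disappear while unwounded neighbors stay.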